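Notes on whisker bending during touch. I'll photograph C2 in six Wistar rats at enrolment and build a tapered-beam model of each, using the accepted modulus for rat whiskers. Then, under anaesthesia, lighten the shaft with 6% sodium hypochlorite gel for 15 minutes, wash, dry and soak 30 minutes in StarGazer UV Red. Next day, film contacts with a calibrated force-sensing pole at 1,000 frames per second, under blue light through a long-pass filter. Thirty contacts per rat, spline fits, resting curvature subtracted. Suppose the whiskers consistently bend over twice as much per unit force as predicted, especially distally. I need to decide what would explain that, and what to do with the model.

A whisker is a tapered keratin beam whose stiffness depends on its modulus times the fourth power of its radius. Disulfide cross-links help hold the material together. Hypochlorite oxidizes those links and attacks the protein backbone, and 6% is household bleach strength, enough to start dissolving hair within minutes. Washing and drying will not reverse that.

Could 15 minutes account for a factor of two? Halving the stiffness takes only a 16% loss of load-bearing radius. As a rough illustration, removing or softening the outer 4 μm halves the stiffness where the radius is 25 μm, but lowers it by only about a fifth at an 80 μm base. The same depth of attack therefore matters most distally, matching the direction, size and location of the discrepancy. Errors in the assumed modulus or photographed taper could contribute, although a uniform modulus error would not produce a distal excess. Water from the dye soak should have gone overnight.

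The most likely explanation is that bleaching thinned and weakened the whiskers. The model describes them at enrolment, while the films show them after chemical damage. Consistency across six rats is expected, since all six had the same treatment.

I won't lower the modulus to fit these data and present it as a property of normal whiskers. I'll first measure diameter profiles and force against deflection on spare whiskers before treatment, after bleaching and after dyeing, alongside water-treated controls at the same humidity. If untreated whiskers match the predictions, the model stays. I'll then repeat the contacts on untreated or regrown whiskers, using backlighting or a gentler label checked for unchanged stiffness. The existing films can describe only the treated whiskers, with their geometry and stiffness remeasured.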